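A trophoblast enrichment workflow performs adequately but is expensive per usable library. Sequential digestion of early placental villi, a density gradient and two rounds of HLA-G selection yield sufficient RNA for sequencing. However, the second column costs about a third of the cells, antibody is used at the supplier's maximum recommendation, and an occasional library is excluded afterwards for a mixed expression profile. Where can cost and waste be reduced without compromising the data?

I would drop the second column, titrate the antibody, and screen samples before library preparation. The mixed profiles most likely reflect syncytial fragments, which stain weakly for HLA-G and may be recaptured, so that second pass may be buying little. Flow can gate them out or count them as positive.

1. Start with the excluded libraries, since those data are free. High CGB and CYP19A1 transcripts suggest syncytium, TP63 and PEG10 suggest villous cytotrophoblast, and PTPRC or COL1A1 indicate immune or stromal cells. EVTs themselves express CSH1 and several PSG genes, so don't exclude libraries on those. Check whether failures track with gestational age or processing delay.

2. Split three or four preparations between your current method and a single column preceded by DNase, two washes at about 200 g and a 30 to 40 µm filter for clumps. Compare RNA yield, flow purity, fragment counts and contaminant transcripts. If quality matches, switching gives you about 50% more cells and halves column use. Keep the second pass for preparations with too many intact HLA-G-negative cells.

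3. Test the antibody at full, half and quarter strength, holding cell number and volume constant. Choose the lowest amount that preserves both recovery and purity, since underlabelling can favour the brightest EVTs and shift the expression profile.

4. Assess the sequential digests separately for a couple of donors. Any fraction containing mostly debris and few EVTs can be discarded, saving gradient medium and antibody.

5. Inspect every eluate with Hoechst before lysis, while it can still be rescued. Remove large multinucleated pieces with a micropipette under the microscope, since each can carry several cells' worth of RNA. If there are too many, trial a strainer around 20 µm, as smaller fragments pass a 40 µm mesh. Recount, check for loss of large EVTs, and sort persistently dirty preparations. Brief attachment to fibronectin is cheaper than sorting, but can alter expression, so use it for all samples or none.

6. Run a small qPCR panel before committing to a library, such as HLA-G, CYP19A1, TP63, PTPRC and a reference gene. Set cutoffs using leftover RNA from accepted and excluded samples.

Keep the gradient, which protects the column, and preserve your donor numbers. If you are midway through a cohort, introduce the screening now and save the isolation changes for the next one, to avoid a batch effect.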